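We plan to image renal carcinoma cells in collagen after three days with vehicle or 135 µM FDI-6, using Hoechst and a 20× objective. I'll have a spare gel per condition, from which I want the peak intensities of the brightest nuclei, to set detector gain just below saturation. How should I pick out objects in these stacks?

Best answer: Finding objects by a stain that treatment can weaken is often risky, because the most affected ones vanish from the results. Blood analysers, for instance, undercount isolated neutrophils that have released their identifying enzyme. With FDI-6 at your dose, about half the cells can lack a visible nucleus, possibly unflagged by dead-cell dye, so a cell census needs whole-cell outlines, with absent and fragmented nuclei reported.

That bias matters only when the missed objects contribute to the answer. You want the brightest signal, and a nucleus too dim to detect cannot supply it or saturate the detector.

Use ordinary nuclear segmentation. Threshold the Hoechst channel, read each object's maximum intensity, and choose one gain that keeps the brightest nuclei in both conditions below saturation.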